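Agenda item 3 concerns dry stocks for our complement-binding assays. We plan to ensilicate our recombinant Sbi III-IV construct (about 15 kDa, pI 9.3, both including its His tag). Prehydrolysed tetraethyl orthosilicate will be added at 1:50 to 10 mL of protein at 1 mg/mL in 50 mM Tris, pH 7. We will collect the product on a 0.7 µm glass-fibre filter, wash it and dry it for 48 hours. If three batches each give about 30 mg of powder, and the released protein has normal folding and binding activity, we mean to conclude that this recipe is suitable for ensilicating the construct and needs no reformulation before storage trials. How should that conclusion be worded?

Your powder could in principle be silica that formed without much protein, so the first thing to weigh is whether the chemistry favours incorporation. Ensilication relies on negatively charged silica species gathering around a positively charged protein. With a pI of 9.3, your construct should be positive at pH 7, and that figure already includes the tag. Dilute silica alone in this buffer would tend to remain as small particles or gel slowly, whereas a cationic protein promotes aggregates that your filter can retain.

The mass is also sensible. You are adding about 0.2 mL of precursor, which for a typical prehydrolysis mixture supplies a few tens of milligrams of silica, alongside 10 mg of protein. About 30 mg in each of three batches would argue against failed precipitation or most of the product passing through the filter. It would not give you an exact protein loading, but your conclusion does not claim one.

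Could the active protein simply be free material that dried on the filter? Dissolved protein of 15 kDa should largely leave in the filtrate and washes, so recovering it from washed powder supports association with the silica. Damage from ethanol, drying or release is the other plausible failure, and your folding and binding measurements address that directly. Whether the silica protects the construct over time is the question the storage trials will answer.

If the results come out as described, I am reasonably confident your conclusion stands. Write: "This recipe reproducibly ensilicated His-tagged Sbi III-IV, giving about 30 mg of powder in each of three batches, and the released protein retained normal folding and binding activity. It is suitable to take into storage trials without reformulation."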